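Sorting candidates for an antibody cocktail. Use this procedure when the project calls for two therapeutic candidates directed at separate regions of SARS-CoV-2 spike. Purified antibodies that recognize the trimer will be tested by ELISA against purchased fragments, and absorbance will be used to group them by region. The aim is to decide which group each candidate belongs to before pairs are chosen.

Each signal arises from epitopes available on that particular coated protein. An antibody can therefore miss S1 while binding both trimer and the N-terminal domain within S1, although the evidence covers only one commercial fragment pair.

1. Test domains, subunits and trimer together at equal molarity, because screening subunits first could lose candidates.
2. Retain domain binders that miss S1, because that blank cannot exclude them.
3. Run knockouts and competition on the trimer, because fragments can mislead. Assign a cocktail group only when both agree.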